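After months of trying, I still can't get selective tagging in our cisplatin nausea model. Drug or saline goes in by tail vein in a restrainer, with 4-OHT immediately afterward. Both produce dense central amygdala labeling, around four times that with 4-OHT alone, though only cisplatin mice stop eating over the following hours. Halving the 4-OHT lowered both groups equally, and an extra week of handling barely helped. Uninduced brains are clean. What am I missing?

You're most likely tagging the restraint and tail injection. Both groups get that strong central amygdala stimulus just as 4-OHT arrives, whereas cisplatin sickness builds over hours. Lowering 4-OHT can't separate the two, and handling doesn't habituate mice to a restrainer.

I'd give cisplatin intraperitoneally, commonly 5 to 10 mg/kg, after several days of saline injections, and return mice to their home cage. Then delay 4-OHT until they're sick and the injection response has faded. The CreER it induces lingers, so even two hours may be too soon. The best delay for cisplatin is uncertain, so pilot about two, four and six hours with matched saline controls, guided by when feeding drops. Pick the delay where saline approaches 4-OHT alone and cisplatin stays high, even if another labels more cells. If you need intravenous dosing, keep the delay and consider a jugular catheter with an external line, allowing a week of recovery.

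To confirm the cause, compare 4-OHT alone with restraint and tail vein saline followed by 4-OHT either immediately or about five hours later. If the delay brings labeling near baseline, you've found it. Keep food access consistent, since hunger and meals also drive these neurons.

If the groups still overlap, stain for Fos at those times to find when cisplatin most exceeds saline, including the area postrema, solitary nucleus and lateral parabrachial nucleus as positive controls. Count the amygdala subdivisions separately, as pooling can hide a lateral or capsular effect. Should the response prove too drawn out to tag, lithium chloride gives a sharper one, although it models acute malaise rather than chemotherapy.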